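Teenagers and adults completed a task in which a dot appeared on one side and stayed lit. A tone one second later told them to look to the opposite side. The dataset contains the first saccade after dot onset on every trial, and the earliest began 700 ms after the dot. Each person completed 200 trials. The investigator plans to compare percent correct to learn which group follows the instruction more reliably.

Observed accuracy is accuracy at each cue-to-saccade time, weighted by how often that time occurs. It becomes ambiguous when some saccades launch early enough for reflexive capture, around 100 ms under urgency or often 160–250 ms otherwise. Here, none began before 700 ms. All should therefore lie on the plateau, and the weighted average reduces to one minus the lapse rate.

Compute each person's percent correct and compare the groups as planned. Timing findings differ across labs, so confirm that accuracy is similar in earlier and later responses.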